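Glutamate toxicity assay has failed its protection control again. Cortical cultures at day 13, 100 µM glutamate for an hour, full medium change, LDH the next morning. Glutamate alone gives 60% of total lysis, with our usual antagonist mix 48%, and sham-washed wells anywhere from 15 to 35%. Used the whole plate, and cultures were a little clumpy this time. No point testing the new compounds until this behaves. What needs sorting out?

Sort out the wash injury first. Sham release of 15 to 35% suggests damage that could mask protection, and clumpy cultures detach easily. Use warm, equilibrated solutions, exchange gently without uncovering the cells, and return saved conditioned medium. Improve dissociation and coating next time.

Run one plate comparing untouched, sham, sham plus antagonists, and 10, 30 and 100 µM glutamate with and without antagonists. High LDH in untouched wells implicates culture health or serum background (check cell-free medium), while a rise with sham implicates handling. Aim for shams consistently below about 10 to 15%.

If protection still fails, try fresh 10 µM MK-801 plus 10 to 20 µM NBQX, from 30 minutes before exposure through overnight recovery. Failing that, shorten exposure to 10 to 15 minutes.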